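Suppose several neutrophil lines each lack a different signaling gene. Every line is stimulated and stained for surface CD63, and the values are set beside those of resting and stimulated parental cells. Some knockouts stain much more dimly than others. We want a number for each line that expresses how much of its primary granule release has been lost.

Write stimulated CD63 as B + G + V: resting signal, primary granule delivery and delivery by other vesicles.

Deletions can lower B, so subtract each line's own unstimulated value. That leaves G + V, which staining cannot separate. Even with G at zero, roughly half the staining may remain, although that size is uncertain and varies by pathway.

Myeloperoxidase released from viable cells follows G, so measure it in resting and stimulated supernatants. With Δ as each line's stimulated minus resting myeloperoxidase, rank on:

Percent inhibition = 100 × (1 − Δknockout / Δparental).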